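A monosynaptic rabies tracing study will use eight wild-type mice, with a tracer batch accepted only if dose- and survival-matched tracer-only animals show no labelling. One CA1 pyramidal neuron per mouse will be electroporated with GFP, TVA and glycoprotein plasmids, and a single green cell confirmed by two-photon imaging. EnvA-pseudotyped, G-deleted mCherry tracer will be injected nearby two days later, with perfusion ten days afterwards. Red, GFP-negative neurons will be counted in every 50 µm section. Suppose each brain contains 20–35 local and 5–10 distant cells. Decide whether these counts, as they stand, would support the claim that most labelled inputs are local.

At the least favourable pairing, 20 local cells against 10 distant ones, the local share is two thirds, and at the most favourable it is nearly nine tenths. To erase the majority even in the worst brain, half the local cells would have to be spurious, or ten distant labelled cells missed.

What could produce a red cluster near the injection without synaptic spread? Contaminating virus that enters cells without TVA is the obvious candidate, since it would label mainly local neurons. But the batch is accepted only if animals given the same dose and survival time show nothing, which makes ten or more such cells per brain implausible. Leaky TVA expression from a transgene or helper virus cannot occur, because the mice are wild type and receive neither.

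Could electroporation have given neighbours enough TVA for infection but too little GFP to see? The tracer-only animals would not detect that, and an occasional such cell is a risk. However, delivery is targeted to one neuron and imaging confirms a single green cell. It would take many invisible recipients, or hidden starters also expressing adequate glycoprotein, in mouse after mouse to explain this margin. Onward spread through local circuits is excluded because the input cells lack glycoprotein.

Conversely, if distant cells had dominated, I would have suspected that local ones were lost to injection damage or toxicity. Any such loss here works against the claim. Could distant cells be undercounted instead? Every section is examined, so sparse remote populations are not skipped, and counting a split soma twice should affect both groups similarly. Rabies may cross some synapses more readily than others, and distant cells may label later, although ten days allows ample transport time. Those biases would matter for a statement about all of the neuron's anatomical inputs, but this claim concerns only the labelled ones.

With the same direction in all eight mice, I would accept the counts as they stand as supporting the claim that most labelled inputs are local.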